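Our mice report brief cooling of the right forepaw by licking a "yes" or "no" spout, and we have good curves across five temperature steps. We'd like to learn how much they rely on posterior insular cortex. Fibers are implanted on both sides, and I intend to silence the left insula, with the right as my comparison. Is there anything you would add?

Add trials that silence both insulae together. Left silencing alone may nudge mice toward "no" and right silencing toward "yes", so your comparison could count two biases as lost temperature sensation.

Randomize left, right, bilateral and light-off trials, with equal light per site, across all steps including no cooling. Fit a logistic curve to each. This effect comes from whisker work and is inconsistent across labs, so check that intercepts and false alarms move oppositely on unilateral trials and normalize bilaterally. Then report the bilateral slope reduction relative to light-off, which may be slight.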